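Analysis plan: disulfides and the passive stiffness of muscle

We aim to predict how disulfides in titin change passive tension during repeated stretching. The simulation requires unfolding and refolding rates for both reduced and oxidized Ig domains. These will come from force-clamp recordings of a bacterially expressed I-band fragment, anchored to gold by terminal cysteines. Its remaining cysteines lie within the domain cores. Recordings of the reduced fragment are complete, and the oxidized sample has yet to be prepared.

Rates will be fitted only after conversion is confirmed, because peroxide alone can leave buried cysteines mostly reduced and make oxidation appear to have little effect on tension. Protein free of chelators and reductants will receive 1 mM CuCl₂ and 0.3% peroxide overnight, at room temperature if 4 °C proves insufficient. Anchoring thiols will be selectively regenerated with 20 mM TCEP (30–60 minutes, on ice) before size exclusion. Since these conditions are not widely validated, we will require acceptable intact mass, little aggregation, and predominantly shortened steps under pulses that also unfold the untreated control.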